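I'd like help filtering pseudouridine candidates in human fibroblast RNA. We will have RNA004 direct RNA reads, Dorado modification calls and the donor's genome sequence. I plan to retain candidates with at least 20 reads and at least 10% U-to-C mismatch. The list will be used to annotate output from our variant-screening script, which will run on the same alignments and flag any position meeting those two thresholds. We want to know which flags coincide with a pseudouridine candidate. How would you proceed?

Pseudouridine can make a basecaller write C where the genome predicts U, but it does so unevenly. On RNA004, some fully modified synthetic sites produce almost no such errors while Dorado still detects them. A mismatch cutoff can therefore lose real sites from a modification catalogue. Findings vary among labs, and for a catalogue you would check both signals at known sites.

Your list has a different job, which is to annotate positions flagged by a script that counts mismatches. A modified site below 10% will never be flagged, whatever the reason for its low mismatch, so excluding it costs you nothing. Your filter is the right one.

Count bases using the script's own mapping and quality settings. At each Dorado candidate with at least 20 reads, divide the C calls by the same depth the script uses, and keep values of 10% or more. Join these positions to the script's flags. Label those present in the donor's genome as genomic variants, and label the remainder as mismatches at candidate pseudouridines.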